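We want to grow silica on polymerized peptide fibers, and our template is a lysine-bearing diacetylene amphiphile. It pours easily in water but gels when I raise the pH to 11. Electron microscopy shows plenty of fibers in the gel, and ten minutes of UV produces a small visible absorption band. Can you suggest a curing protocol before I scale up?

Test the pH before committing to that gel or extending the exposure. Base removes charge from your lysines, much as acid does from carboxylates. That encourages assembly, but it may leave the diacetylenes badly oriented for reaction, which micrographs of fibers would not show.

Set up 5 mM samples without extra salt at pH 5, 7, 9 and 11, keeping those that remain fluid. Liquids can contain long fibers and polymerize well. Under the same lamp, read each spectrum several times between 30 seconds and one hour, subtracting its unirradiated baseline. Calculate the area from 400 to 700 nm and explore finer pH steps around the highest value. Also divide absorbance at 640 nm by that at 530 nm, since a high ratio signals ordered blue polymer. Treat both as comparative measures only.

Scale up at the winning pH, irradiating until the signal levels off. The usual pH 7 starting point rests on thin evidence from acidic material, so your cationic peptide could well peak elsewhere. Recheck if salts from the silica recipe will be present during curing.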